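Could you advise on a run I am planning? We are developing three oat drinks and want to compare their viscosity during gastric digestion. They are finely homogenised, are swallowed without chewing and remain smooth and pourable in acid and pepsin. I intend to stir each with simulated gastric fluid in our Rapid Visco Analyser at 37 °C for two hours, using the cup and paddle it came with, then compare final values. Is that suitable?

Yes, your equipment suits these drinks. The case in which I would question it is chewed cereal food, such as bread or crispbread. The paddle sweeps that kind of bolus around the smooth cup and mixes it poorly, a behaviour that has had only brief mention. People running those foods should check for a lump on the paddle and add thin wall baffles if they see one.

Your drinks are never chewed and stay smooth in gastric conditions, so there is no bolus to be swept along. Modifying the cup would alter its geometry without solving anything.

Combine each drink with the same proportion of gastric fluid, and match the pepsin level, pH and total volume across samples. Start recording after the same delay each time, and hold one stirring speed for all runs at your planned temperature. Prepare independent repeats so that you can judge differences between drinks against the scatter between runs.

Go ahead with the original cup and paddle, plot the full curves and compare final viscosities as you proposed.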